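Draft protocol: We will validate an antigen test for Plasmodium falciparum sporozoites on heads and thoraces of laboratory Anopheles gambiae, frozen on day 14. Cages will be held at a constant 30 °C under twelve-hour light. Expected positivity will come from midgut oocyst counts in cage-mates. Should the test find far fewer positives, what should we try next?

Comments: Your reference measures an earlier stage than your test does. Early signs overcount whenever a later step can fail, much as stem-cell cultures rich in pancreatic progenitor markers can produce few insulin-making cells. Here you could reject a sound test for missing sporozoites that never arrived.

In this pairing, established infections remain vulnerable to heat. The share of oocyst-positive mosquitoes that become gland-positive is near 100% at moderate temperatures, falls steeply beyond 28 °C, and is only about 14% at 30 °C. Before altering the test:

1. Dissect glands from 10–60 cage-mates daily until prevalence stops rising.
2. Divide that plateau by oocyst prevalence to estimate conversion at your temperature.
3. Compare test positivity with gland prevalence on the same day, and troubleshoot only a remaining shortfall.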